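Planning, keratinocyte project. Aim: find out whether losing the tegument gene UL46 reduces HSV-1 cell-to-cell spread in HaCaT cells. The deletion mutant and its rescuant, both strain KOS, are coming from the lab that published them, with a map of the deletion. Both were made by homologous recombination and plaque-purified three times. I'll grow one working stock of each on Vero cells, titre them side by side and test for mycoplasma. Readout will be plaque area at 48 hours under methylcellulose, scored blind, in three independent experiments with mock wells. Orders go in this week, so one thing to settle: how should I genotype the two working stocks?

My default would be PCR across the deletion, with Sanger sequencing of the products. That would confirm the map and catch swapped tubes. Whether it is enough depends on how these two viruses might differ outside that amplicon.

The deletion could disturb neighbouring UL47, since their transcripts share a downstream end. I can judge that from the map, though, and it bears on interpretation more than on my choice of assay. Growth on Vero cells can favour variants, including syncytial ones, but a single expansion is unlikely to transform a stock, and I would see obvious fusion.

Plaque purification bothers me more. Besides removing parental virus, it fixes whatever else the chosen genome happens to carry. KOS stocks are mixed populations, and transfection and recombination offer further chances for change. The rescuant, assuming it was made from this mutant, controls for mutations that both retain. It cannot control for anything gained or lost during the rescue and its own three rounds of picking. A substitution in gE, gI, gB or gK could alter spread in keratinocytes without looking remarkable on Vero cells, and plaque area is my entire readout. Matching titres, blinding and repeating three times would simply reproduce that difference, because every experiment uses the same two stocks.

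Does publication of the pair reassure me? Only a little, since what I am getting is a deletion map, which says nothing about the rest of the 152 kb. I have no evidence of a second mutation, but it is a realistic risk, and reading two small genomes costs little against months spent following the wrong gene.

I'll order short-read whole-genome sequencing on DNA from both working stocks and compare them with each other and the KOS reference, including minority variants. That also verifies the deletion and repair. The repeats will resolve imperfectly, but if the pair otherwise differs meaningfully only at UL46, I'll be reasonably sure that a spread defect belongs to the deletion.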